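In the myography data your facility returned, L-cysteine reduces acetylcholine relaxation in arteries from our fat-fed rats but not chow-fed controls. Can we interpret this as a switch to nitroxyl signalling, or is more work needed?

More work is needed. The result fits a larger nitroxyl contribution, but cysteine is not specific enough to establish it, and a switch also implies that the NO contribution has fallen.

First, check whether the Krebs for your runs contained EDTA. Without it, cysteine can fail to inhibit even a nitroxyl donor in healthy rat mesenteric arteries while still working in diabetic ones. Trace copper may convert nitroxyl to NO, though this is unproven and your vessels may differ. If EDTA was absent, treat the chow-fed result as inconclusive.

There are three other alternatives to consider.

- Fat-fed arteries may have less dilator reserve, for example weaker endothelial hyperpolarisation, exposing a cysteine effect that is masked in controls.
- Cysteine can oxidise in the bath and generate superoxide, which removes NO and may matter more in already stressed vessels. If superoxide dismutase (about 150 U/mL) with catalase prevents the inhibition, this is the likely explanation.
- Cysteine may have altered preconstriction differently in the two groups, which you can check in the existing traces.

Test the diet by cysteine interaction for both pEC50 and maximum in your current data, with animals as n. Significance in one group but not the other does not show that they differ.

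If that holds, I'd run the following in six to eight rats per diet, at matched preconstriction with 26 µM EDTA throughout.

- Compare acetylcholine curves with vehicle, fresh neutral L-cysteine (3 mM), the NO scavenger hydroxocobalamin (100 µM) and both. Include indomethacin (10 µM), plus apamin (100 nM) and TRAM-34 (1 µM) in resistance arteries, to remove competing pathways.
- Test L-NAME (100 µM) and ODQ (10 µM) in further rings to establish dependence on NO synthase and soluble guanylyl cyclase.
- Check the scavengers against Angeli's salt and DEA/NO in both groups. Cysteine should inhibit the former and hydroxocobalamin mainly the latter. These curves also show whether diet has changed the muscle's sensitivity.

A switch would appear as a smaller hydroxocobalamin-sensitive component and a larger cysteine-sensitive one. If NO falls while the cysteine-sensitive component stays the same, nitroxyl signalling is more likely preserved than increased. If tissue is limited, prioritise the four-way scavenger comparison and the Angeli's salt control.

For now, you could state the buffer composition and write that "acetylcholine relaxation in arteries from fat-fed rats was attenuated by L-cysteine, consistent with a contribution from nitroxyl."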